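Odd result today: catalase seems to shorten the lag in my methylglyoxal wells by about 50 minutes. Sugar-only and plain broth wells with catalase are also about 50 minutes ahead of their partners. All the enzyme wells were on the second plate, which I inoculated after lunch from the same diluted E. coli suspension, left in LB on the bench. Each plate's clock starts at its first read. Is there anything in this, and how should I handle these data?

This is almost certainly a head start for the second plate. Your E. coli sat in LB over lunch, where they could leave lag phase and begin dividing, so that plate received more cells, and more active ones. The giveaway is that plain broth and sugar-only wells moved by the same 50 minutes. If catalase were protecting against methylglyoxal, you'd expect a larger shift in those wells than in the controls.

Catalase can remove traces of peroxide from broth, so a general enzyme effect is possible, as is a difference in plate temperature. However, enzyme, plate and inoculation time all changed together, and no analysis can separate them. Shifting the curves to a common clock time won't fix it either, because growth on the bench is slower than in the reader.

Keep the data, but compare each treatment with the controls on its own plate. Take the time to reach a fixed, blank-corrected OD600 in early exponential growth, say 0.1, and subtract the time for that plate's plain broth wells. From your description, the methylglyoxal delay will be about the same on both plates. You can record that as no evidence of a specific catalase effect, noting the confounding. Treat it as preliminary, since cell density and growth state also affect methylglyoxal sensitivity, and don't report the 50 minutes as an enzyme effect or pool the raw lag times.

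For the repeat, put wells with and without catalase side by side on one plate, adding the same volume of enzyme buffer to the partners. Prepare everything else first, then dilute the culture and inoculate within about 15 minutes using a multichannel pipette. If you need two plates, put both conditions on each and make a fresh dilution for each. Do this on three separate days.

I'd expect the gap to disappear. If it persists in plain broth, try heat-inactivated catalase and freshly made LB kept in the dark, to distinguish an effect of added protein from peroxide removal.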